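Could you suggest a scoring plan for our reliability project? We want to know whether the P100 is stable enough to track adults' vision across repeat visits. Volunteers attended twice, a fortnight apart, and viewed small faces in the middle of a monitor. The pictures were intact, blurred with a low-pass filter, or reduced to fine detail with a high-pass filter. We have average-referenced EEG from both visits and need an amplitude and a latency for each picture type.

Make PO7 and PO8 your planned scoring sites, and verify that every picture type gives a positive peak there at both visits. To do so, draw separate grand averages at those channels and at O1, Oz and O2, and map the scalp at about 100 ms.

At the three customary occipital channels, small high-pass faces at fixation may drive the voltage negative. Merging picture types can mask this, and a peak finder may return the same window edge at both visits, making latency look stable without measuring a P100. Evidence for the reversal is mixed, so let the polarity and shape of your own traces decide the sites.

Next, set a single window for all pictures and visits. Try 60 to 140 ms, going later if any peak lacks a margin. Build in no expected ranking, because the high-pass P100 is earlier in some hands and later in others, and its relative size varies too.

Score the tallest local maximum per person, visit, picture type and electrode. Flag absent peaks and check that each pick comes before the N170. Only then calculate agreement between visits.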